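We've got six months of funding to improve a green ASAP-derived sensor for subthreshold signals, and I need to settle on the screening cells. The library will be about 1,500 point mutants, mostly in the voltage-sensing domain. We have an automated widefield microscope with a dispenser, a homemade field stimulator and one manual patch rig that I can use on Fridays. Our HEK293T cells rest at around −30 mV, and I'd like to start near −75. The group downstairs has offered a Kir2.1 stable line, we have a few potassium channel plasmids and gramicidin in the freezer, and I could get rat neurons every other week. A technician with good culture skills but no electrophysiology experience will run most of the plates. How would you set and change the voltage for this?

Set the voltage with potassium from the dispenser, but try Kir2.2 or TASK3 as the channel. Kir2.1 can shrink and shift ASAP responses, probably by binding the voltage-sensing domain. The loss varies between mutants, so you could select for Kir2.1 resistance and discard better sensors.

Start near 7 mM for roughly −75 mV, then step to 10, 15, 25 and 70 mM, replacing sodium. These substitutes interfere less but need validating, so spend your first Fridays titrating channel DNA against actual voltages and clamping the parent and several mutants with and without channel. If the curves barely change and rankings hold, make a stable line and freeze plenty of early-passage cells.

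Put parent sensor and buffer-only controls on every plate, include a red expression marker, and rank on both brightness and response between −75 and −50 mV.

Potassium additions are too slow to reveal kinetics, so patch the best 20 to 30 mutants at 35°C without added channel and test the final few in neurons. Field stimulation is useful as a secondary speed screen, but its voltages are poorly defined. Skip gramicidin, which would collapse your resting potential. If the line is uneven, subclone it.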